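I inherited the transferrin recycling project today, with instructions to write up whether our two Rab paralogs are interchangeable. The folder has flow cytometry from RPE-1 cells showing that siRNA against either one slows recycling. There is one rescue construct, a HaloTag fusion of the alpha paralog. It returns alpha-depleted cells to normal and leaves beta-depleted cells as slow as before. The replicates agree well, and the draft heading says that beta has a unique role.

What supports that heading? Only a negative result with Halo-alpha. I want to trust the construct because it rescues alpha depletion, but that shows only that it can manage alpha's work. The tag could still hinder a contact needed for beta's. A successful swap would have been informative, whereas this failure needs repeating without the tag.

I'll clone siRNA-resistant, untagged alpha and beta, with separately expressed GFP for gating. Each depletion gets GFP only, alpha, beta or Halo-alpha, and I'll compare all of them with unrescued and control-siRNA cells. I also need an alpha immunoblot, or I might blame the tag for low expression.

Should native alpha fix beta depletion, the heading goes, and I report substitution at that dose. Should it express well, fix its own depletion and fail where beta works, the heading stays, restricted to recycling. I'll judge beta replacing alpha separately.

I know of no good estimate of how often tags mislead this way. For now I'll write that replacement by native alpha remains untested.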